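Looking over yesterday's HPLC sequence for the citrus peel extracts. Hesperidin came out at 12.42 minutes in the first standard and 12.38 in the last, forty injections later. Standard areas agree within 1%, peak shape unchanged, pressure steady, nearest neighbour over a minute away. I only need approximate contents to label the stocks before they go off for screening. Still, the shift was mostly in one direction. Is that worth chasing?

No, that isn't worth chasing. A shift of 0.04 minutes is 2.4 seconds, or about 0.3%, over forty injections. A small drift in one direction is ordinary as the column temperature or mobile phase changes slightly through the day. With areas within 1%, unchanged peak shape and the nearest neighbour over a minute away, neither the assignment nor the quantification is affected.

I can calculate the contents from this run, apply the dilution factors and label the stocks to two significant figures, then send them off for screening.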